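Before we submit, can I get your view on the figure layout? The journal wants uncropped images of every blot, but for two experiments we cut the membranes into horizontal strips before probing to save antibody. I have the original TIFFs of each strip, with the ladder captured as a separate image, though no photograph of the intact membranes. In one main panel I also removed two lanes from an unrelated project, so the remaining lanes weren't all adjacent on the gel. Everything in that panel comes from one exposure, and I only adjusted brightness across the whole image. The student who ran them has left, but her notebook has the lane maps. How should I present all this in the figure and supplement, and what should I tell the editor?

This should all be acceptable if you disclose it. Cutting membranes before probing is common, and removing irrelevant lanes from a single exposure is generally allowed when the splice is visible.

In the main panel, put a clear line or gap at each join and box each strip separately. The legend can say, "Lanes are from the same gel and exposure; two unrelated lanes were removed where indicated." Uniform brightness adjustment is fine provided it hides no bands or background. Mention it and the cutting in the methods.

In the supplement, show every strip in full from the unadjusted TIFFs, with edges visible, in molecular weight order and with gaps between them. Label the antibodies, lanes and marker sizes, and outline the regions used. Place each ladder alongside, identified as a separate capture. Include the two removed lanes, marked as unrelated, after checking with that project's owner.

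Tell the editor, "For Figures X and Y, membranes were cut before probing, so no intact images exist. We provide uncropped images of every strip and the separately acquired ladders. Two unrelated lanes were removed from Figure Z, as marked, and appear in the source data."

Before submitting, check the labels against the notebook, scan those pages and ask the student to confirm them. If the journal insists on intact membranes, offer to repeat the key blot.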